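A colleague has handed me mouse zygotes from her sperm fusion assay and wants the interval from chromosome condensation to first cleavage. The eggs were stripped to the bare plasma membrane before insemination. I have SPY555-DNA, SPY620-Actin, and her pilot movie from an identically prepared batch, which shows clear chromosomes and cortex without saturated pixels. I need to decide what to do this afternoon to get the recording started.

My first question is whether these embryos need anything before the dyes go in. With ordinary mouse zygotes I would dissolve the zona pellucida in acid Tyrode's, since one laboratory reports, qualitatively, much stronger SPY labeling afterward. I would also distrust exposures chosen on intact embryos, which might saturate the stripped ones.

But these eggs were already bare at insemination, and the zona does not grow back. There is nothing to dissolve, and an acid bath would risk injuring embryos whose preparation already labels well. Her pilot used that same preparation, so its settings are appropriate. I can proceed with routine staining, keeping it matched to hers.

First, I will set aside some unstained siblings. I need to pipette gently and space the embryos apart, as they will be sticky and easily damaged.

Next, I will make 500 µL of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. The zygotes will sit in that for 1.5 hours at 37°C under humidified 5% CO₂. I will leave off the oil, which is said to make labeling more consistent.

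Then I will rinse them into medium holding each probe at 1:1,500 and carry them to the imaging chamber in it. Mineral oil goes on once they are in place.

At the microscope I will load her settings and inspect the first stack, as I would on any day, for usable signal and enough room for the chromosomes to brighten as they condense. Then I can start recording.

Tomorrow I will subtract each embryo's condensation time from its cleavage time. I will also check that the filmed embryos divided about as promptly and as often as their unstained siblings, which would reassure me about dye and light. If they did, I will send her the intervals.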